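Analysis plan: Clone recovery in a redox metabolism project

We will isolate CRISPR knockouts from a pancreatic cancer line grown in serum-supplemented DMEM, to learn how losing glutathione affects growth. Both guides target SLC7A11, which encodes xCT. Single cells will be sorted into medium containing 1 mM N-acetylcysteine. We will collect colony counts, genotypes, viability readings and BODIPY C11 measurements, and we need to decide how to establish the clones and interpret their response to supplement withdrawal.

**Choice of medium.** A special cloning medium is called for when GCLC is deleted and cells cannot synthesize glutathione. Such pancreatic cancer cells die largely by apoptosis, and are cloned in fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol. Our guides target xCT and leave GCLC intact. These cells will lack cystine import but can still make glutathione when given another source of cysteine. We will therefore use 1 mM N-acetylcysteine as planned, from sorting through expansion.

**Clone recovery.** We will confirm knockouts by sequencing and immunoblotting, then report confirmed clones as a fraction of wells seeded.

**Withdrawal.** We will follow each clone with and without N-acetylcysteine, alongside parental cells and a ferroptosis-positive control. A further withdrawal arm will receive 10 µM vitamin E.

**Interpretation.** Death accompanied by BODIPY C11 oxidation and prevented by vitamin E will be read as ferroptosis, the expected fate of xCT knockouts. Because findings on glutathione-depleted cells vary among laboratories, we will check this pattern in each clone before reporting it.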